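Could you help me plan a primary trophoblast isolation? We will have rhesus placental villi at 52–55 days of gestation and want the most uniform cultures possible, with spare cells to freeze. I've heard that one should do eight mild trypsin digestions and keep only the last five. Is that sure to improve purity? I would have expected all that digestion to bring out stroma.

Yes. For rhesus villi of that age, after Percoll and plating, rounds 4–8 give over 90% cytokeratin 7 (CK7)-positive, vimentin-negative trophoblasts. Rounds 1–3 give around 40%. Stromal cells, which carry only vimentin, are about 1% of either pool, so stopping early gains you nothing there.

About half the attached early cells carry both markers, against a few percent of the late ones. They may be trophoblasts, but their identity is unknown, and CK7 alone makes the two pools look equally pure. The late pool is also said to be larger and to attach and survive freezing better. That is less certain, so thaw a trial vial before depending on your bank.

Here is the plan.

1. Mince the villi and wash them in PBS. Digest at 37 °C, collecting the supernatant after each round and adding fresh trypsin to the remaining tissue.
2. Use 0.1% trypsin for 10 min in round 1 and 0.2% for 10 min in round 2, both without agitation.
3. Use 0.2% for 30 min with agitation in each of rounds 3–8. Pool rounds 4–8.
4. For one workable cleanup, add serum to 10%, pellet at 1000 rpm for 5 min at 4 °C, and resuspend in medium. Filter through four layers of gauze and two of nylon mesh, then pellet again.
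5. Spin on a 30%/65% Percoll step gradient at 1600 rpm for 20 min. I have no g-forces for these speeds, so watch that your rotor gives a band.
6. Wash the interface cells and plate on collagen, freezing the surplus in 10% DMSO.
7. At 24 h, stain together for CK7, vimentin and nuclei, looking for about 90% or more CK7-positive, vimentin-negative cells.

Book the day for all eight rounds and make the last five your working stock.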